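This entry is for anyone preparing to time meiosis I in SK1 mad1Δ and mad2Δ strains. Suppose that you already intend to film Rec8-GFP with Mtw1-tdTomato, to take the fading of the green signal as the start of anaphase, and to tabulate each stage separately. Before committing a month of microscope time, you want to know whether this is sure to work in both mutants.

It works in mad2Δ, where bulk Rec8 loss occurs at anaphase I onset. It is not guaranteed in mad1Δ, and it has not been shown to outperform Cdc14. Your caution is justified, though, because both mutants often release Cdc14 ahead of kinetochore splitting, which wild type and mad3Δ do not.

1. Prepare sister strains of wild type and each mutant, pairing Mtw1-tdTomato with either Rec8-GFP or Cdc14-GFP. The shared red label lets you relate both reporters to the same event.
2. Verify in every genotype that the bulk of Rec8 goes after splitting, just as the kinetochores head for opposite poles. This is the evidence that mad1Δ needs.
3. In the Cdc14 strains, graph each cell's release time minus its splitting time. Negative points identify the inverted order.
4. Keep reclustering to splitting as its own measurement, since both mutants are slow here despite reaching release earlier. Add mad3Δ to control for the absent checkpoint.
5. Start the mad2Δ series now, and commit to Rec8 scoring in mad1Δ when it passes step 2.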